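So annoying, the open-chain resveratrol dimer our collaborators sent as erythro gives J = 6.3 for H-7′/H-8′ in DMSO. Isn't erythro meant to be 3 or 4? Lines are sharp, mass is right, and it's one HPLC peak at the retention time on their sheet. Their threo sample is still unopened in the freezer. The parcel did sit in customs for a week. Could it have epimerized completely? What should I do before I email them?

It's very probably still erythro. The 3 to 4 Hz rule comes mostly from neolignans in chloroform. In DMSO, both isomers of your dimer give practically the same coupling, a little over 6 Hz, probably through rotamer averaging, and ROESY won't distinguish them either. Epimerization should also give a mixture, which doesn't fit one peak at the right retention time.

Open the threo sample, letting it warm first to avoid condensation, and record carbon spectra of both in DMSO under the same conditions. Locate C-7′ and C-8′ by HSQC and HMBC: both should be roughly 0.5 to 1 ppm further downfield in threo. Then inject each on their HPLC method, followed by a mixture. Two peaks in the listed order effectively rule out conversion or swapped vials. If they coelute, rely on the NMR comparison.

To check the assignment, run 1 to 2 mg of each in acetone-d6. Start from fresh solid, since DMSO lingers. With a 7′-OH, the H-8′ doublet should show about 7 Hz for threo and just under 6 for erythro, though 7′-ethers may not separate. Compare shifts with theirs only in the same solvent. If that solvent is chloroform-d, pass it through basic alumina, because acid can scramble the benzylic center.

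I'd only report a problem if the samples look identical or reversed. Otherwise, just ask for their original spectra and how they assigned the pair. If the carbon shifts and acetone couplings disagree, the assignment needs support from carbon-proton couplings or calculated shifts.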